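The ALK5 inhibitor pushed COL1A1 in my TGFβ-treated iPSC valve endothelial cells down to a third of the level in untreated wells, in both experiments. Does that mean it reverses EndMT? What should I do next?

Not on that evidence alone. Falling below the untreated level most likely means your cells have baseline ALK5 signalling, from their own TGFβ or from serum, and the inhibitor blocks that too. COL1A1 responds directly to this pathway, so it can drop without cells regaining endothelial identity. Also, if you added the inhibitor alongside TGFβ, you tested prevention.

Your untreated cells may also be drifting into EndMT, particularly if specified with BMP4 and TGFβ1. Drift varies between labs, so compare their endpoint markers with the starting cells. If they've drifted and came from monolayer progenitors (Wnt3a/BMP4, then FGF2/BMP4), rederive in E6 with 100 ng/ml VEGF alone, continue it in controls and recheck.

To test reversal, induce for about five days and harvest some wells to confirm EndMT. Split the rest into continued TGFβ, TGFβ plus inhibitor, washout alone and washout plus inhibitor for another three to five days. Carry vehicle and inhibitor-only wells throughout, ideally in three differentiations. If inhibitor alone lowers COL1A1 just as far, baseline signalling explains the undershoot.

Stain for VE-cadherin with SM22 or αSMA. Convincing reversal means junctions and cobblestone shape return as mesenchymal proteins fall, and stay that way after inhibitor removal. Count nuclei and image the same fields daily, because ALK5 inhibition can let remaining endothelial cells outgrow converted ones, mimicking reversal.

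Meanwhile, run CDH5, PECAM1, TAGLN and SERPINE1 on any leftover cDNA, and check that your reference genes held steady. If COL1A1 and SERPINE1 fall without endothelial markers recovering, describe the result as suppression of TGFβ-driven collagen expression.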